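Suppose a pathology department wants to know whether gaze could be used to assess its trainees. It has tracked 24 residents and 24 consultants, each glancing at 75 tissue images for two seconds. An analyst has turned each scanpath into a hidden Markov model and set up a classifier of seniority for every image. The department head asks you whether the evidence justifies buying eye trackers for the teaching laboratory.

Before anybody spends money, ask whether the analyst would get the same answer twice. Fitting starts at random, and a handful of fixations leaves room for many solutions. Overall accuracy can move a few points between seeds despite all those images, and a few points may be the entire effect. A permutation test is blind to this because it never refits the models. We have only limited evidence on the size of the wobble, and strong effects may be steadier, so find out here.

Begin by declaring ten or more seeds. Under each one, fit all the models again, preserving the number and order of states.

Next, keep the classifier small. You have 48 people, so start with one principal component and let nested cross-validation decide on any more. Cross-validate image by image, seed by seed. Held-out people must contribute nothing to scaling, components or training, and you must never standardize residents and consultants separately.

Then scramble seniority among people about 2,000 times, repeating the cross-validation each time. What should you get? You should get a coin toss. If scrambled labels do much better, suspect leaking information.

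Now put every seed on the page, with its mean accuracy, median accuracy, shuffled baseline and p-value. Judge medians against shuffled medians, since skew can lift their baseline. Nobody gets to choose a favorite run.

If the head wants one number, there is a reasonable, though unproven, option. Use the same scrambles for all seeds and average across seeds and images. With b of B scrambled averages matching or beating yours, p is (1 + b)/(1 + B). Keep adding seeds until the between-seed standard deviation over √(seed count) is small beside your advantage over chance.

Finally, give your advice. Significance under only some seeds is fragile grounds for a purchase. Consistent significance shows a stable computation that still awaits replication. And look at plain fixation counts and durations, which may reveal expertise even when classification is weak.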